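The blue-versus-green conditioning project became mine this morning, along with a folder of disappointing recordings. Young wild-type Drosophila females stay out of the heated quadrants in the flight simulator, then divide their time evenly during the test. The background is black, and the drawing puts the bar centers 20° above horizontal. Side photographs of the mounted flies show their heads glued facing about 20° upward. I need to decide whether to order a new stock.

The photographs make me suspect the mounting before the stock. Frontal retinal elevation is approximately pattern elevation minus upward head pitch, and here 20° − 20° = 0°. These flies effectively see the bars on the eye's equator. On black, color memory can vanish there while discrimination and heat avoidance look normal, so the good training records do not reassure me.

I want the bars about 20° above that equator. I will mount new flies and level each head under a scaled eyepiece, with the clamp angled exactly as it is during flight. I will also verify the drawing with a ruler. For a drum of radius R, bars 20° tall should extend from 0.176R to 0.577R above the eye.

Then I will repeat the conditioning and score the unheated test as (safe time − punished time)/total time. Since +20° is only a starting value for our strain, continued failure would send me through −20° to +30° in 10° steps, using separate flies. The stock order can wait.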